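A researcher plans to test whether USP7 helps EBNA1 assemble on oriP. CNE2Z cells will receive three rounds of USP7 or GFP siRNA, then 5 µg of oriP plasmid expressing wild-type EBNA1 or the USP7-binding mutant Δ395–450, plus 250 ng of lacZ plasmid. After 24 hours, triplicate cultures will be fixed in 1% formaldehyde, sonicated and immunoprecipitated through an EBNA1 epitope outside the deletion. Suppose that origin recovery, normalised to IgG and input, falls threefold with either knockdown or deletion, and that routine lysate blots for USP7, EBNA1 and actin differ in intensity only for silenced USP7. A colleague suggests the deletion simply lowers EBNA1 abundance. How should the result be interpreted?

The informative detail is that the lysates were blotted for EBNA1 as well as USP7. Chromatin immunoprecipitation can recover less DNA simply because there is less target protein, and normalising to IgG and input does not correct for that. The suggestion is reasonable in principle, since a deletion can destabilise a protein and USP7 is a deubiquitinase that stabilises some of its partners.

For abundance to explain this result, however, the mutant would have to be present at roughly a third of the wild-type level, or less if the origin sites are close to saturation. Routine blots can miss a difference of 20 or 30%, but a threefold loss should be plain at an ordinary, unsaturated exposure. Here the EBNA1 bands are equally intense, with matching actin. The mutant should run a little faster because it lacks 56 residues, but there is no sign that there is less of it. EBNA1 is likewise unchanged after USP7 silencing, so the colleague's explanation fits neither comparison.

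The design also supports comparing the recoveries directly. The epitope lies outside the deletion, so both proteins carry it, and normalising to input accounts for differences in the amount of oriP plasmid. The DNA-binding domain, which begins at about residue 459, is retained in the mutant. Most persuasively, two different interventions agree: one removes USP7 while leaving EBNA1 intact, and the other removes the USP7-binding region while leaving USP7 in place.

The result should be read as an approximately threefold fall in EBNA1 occupancy at the origin, at comparable EBNA1 levels. It supports the conclusion that USP7, through its interaction with EBNA1, promotes EBNA1 assembly on oriP in these cells.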